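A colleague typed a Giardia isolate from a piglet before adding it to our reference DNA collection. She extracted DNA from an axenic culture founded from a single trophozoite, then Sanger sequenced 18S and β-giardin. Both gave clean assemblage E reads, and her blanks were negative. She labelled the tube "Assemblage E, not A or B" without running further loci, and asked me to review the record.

Giardia typing PCRs can favour different members of a mixture, and both 18S and β-giardin often miss accompanying B. With faecal DNA, her two results would therefore leave zoonotic status undetermined until an assay able to reveal B had worked. This culture, however, descends from one cell, so there is no co-infecting population for the primers to overlook. Two agreeing loci are sufficient to identify it, and her label describes only the cultured line. I approved the record as written, with no further PCR needed.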